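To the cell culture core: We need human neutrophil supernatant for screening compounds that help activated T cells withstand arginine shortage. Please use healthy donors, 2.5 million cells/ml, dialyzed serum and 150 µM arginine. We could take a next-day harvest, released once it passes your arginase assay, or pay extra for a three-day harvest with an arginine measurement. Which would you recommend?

The cheaper option certifies that an enzyme is present, whereas your screen depends on its having finished a job. Using up a substrate takes time, and meanwhile other secreted products can drive the responding cells in the opposite direction. A next-day lot could pass our assay and still make your T cells grow faster. You would then be screening for relief from a suppression that wasn't there.

Human neutrophils put out a small stimulatory factor within minutes, so medium collected by 24 hours can enhance proliferation even with high arginase activity. The enzyme gains the upper hand after about 48 to 72 hours of conditioning. You cannot count on carried-over enzyme catching up in the T cell plate.

Order the 72-hour harvest, which at your density should stop division. We will report residual arginine, for which about 25 µM is a rough guide to full suppression and not a strict cutoff. Before screening, test each lot against the same T cell donor's activated medium control. Add 500 to 1,000 µM arginine as your positive rescue, and expect those wells to exceed the control.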